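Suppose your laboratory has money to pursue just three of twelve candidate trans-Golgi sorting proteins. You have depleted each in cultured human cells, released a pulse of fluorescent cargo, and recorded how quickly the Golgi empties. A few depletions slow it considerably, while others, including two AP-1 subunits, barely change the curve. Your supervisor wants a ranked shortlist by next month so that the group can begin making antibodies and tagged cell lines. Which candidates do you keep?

A Golgi that cannot sort may still be able to empty. After loss of AP-1 or BIG1/2, cargo can escape in tubules that depend on microtubules. Rank on these curves alone, and you may discard an important factor simply because its loss is well compensated.

Before choosing, then, run the depletions and controls with and without 10 µM nocodazole, starting four hours before release and keeping it present. Make sure that controls still export, mask all the scattered stacks, and check arrival separately. Fit the fall from the peak with F(t) = A·exp(−t/τ) + C, and divide each depletion's τ by that of its matching control. If this ratio reproducibly grows in nocodazole, keep the candidate in contention. Next, with microtubules intact, look for excess tubules containing two cargoes that ordinarily travel apart.

Build your shortlist from both the kinetics and the carriers. Remember that masking may not apply to your other candidates, which is why you test each one. Nocodazole is also artificial, so these ratios cannot tell you each protein's share of normal traffic.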